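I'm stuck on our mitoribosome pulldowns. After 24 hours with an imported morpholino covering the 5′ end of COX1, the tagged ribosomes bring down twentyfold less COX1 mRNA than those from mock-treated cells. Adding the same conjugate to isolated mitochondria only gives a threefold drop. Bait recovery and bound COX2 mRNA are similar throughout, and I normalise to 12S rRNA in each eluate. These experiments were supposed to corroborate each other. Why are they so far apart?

Most likely, the 24 hour treatment also depletes COX1 mRNA. Although morpholinos don't cleave RNA, blocking the 5′ end of COX1 can rapidly lower the transcript in cells while leaving it unchanged in isolated mitochondria. Normalising to eluate 12S corrects for ribosome recovery, but not for how much message was available. A threefold loading block plus a sevenfold fall in transcript would give about twentyfold.

I'd check these in order:

1. Confirm the transcript loss, since inhibiting translation doesn't always lower COX1 mRNA. Measure COX1/12S in the inputs from both experiments, then divide each eluate ratio by its input ratio. If the results converge, the experiments agree on ribosome binding. Use an amplicon away from the morpholino site and include no-RT controls.

2. Ribosomes may remain loaded in isolated mitochondria. A 5′ morpholino blocks new initiation, while ribosomes already elongating can linger through a short incubation. After import, sample at 0, 30 and 60 minutes in energised translation buffer and see whether the drop deepens.

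3. Import may be limiting in vitro. Check membrane potential, titrate the conjugate and measure COX1 synthesis by 35S labelling. Continued synthesis suggests incomplete delivery, whereas none suggests that the remaining RNA is stalled or background. An untagged pulldown will show that background.

If you didn't keep inputs, repeat in cells at about 3, 8 and 24 hours, saving 5 to 10% of each lysate. Include a control conjugate binding about 200 nucleotides into COX1, which should spare both translation and the transcript, to separate binding from blocking. The earliest point with inhibition is the fairest comparison with isolated mitochondria, but still needs the input correction.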